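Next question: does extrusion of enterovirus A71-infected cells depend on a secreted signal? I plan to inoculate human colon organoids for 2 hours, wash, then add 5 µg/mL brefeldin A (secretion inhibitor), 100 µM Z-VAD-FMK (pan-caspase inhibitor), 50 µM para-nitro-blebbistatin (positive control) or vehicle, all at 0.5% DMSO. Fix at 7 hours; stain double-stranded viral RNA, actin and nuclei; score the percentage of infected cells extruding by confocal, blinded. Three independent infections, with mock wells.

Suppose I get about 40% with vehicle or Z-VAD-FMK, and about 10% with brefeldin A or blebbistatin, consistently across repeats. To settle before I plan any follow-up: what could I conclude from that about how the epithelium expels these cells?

I could conclude that extrusion needs myosin II contractility and appears caspase-independent, assuming the Z-VAD-FMK was active. I could not conclude that it needs a secreted signal.

Could brefeldin A simply be stopping the infection? Very probably. It inhibits GBF1, which enteroviruses need for RNA replication, and 5 µg/mL from 2 to 7 hours covers most of the replication period. Scoring only cells positive for double-stranded RNA does not fix this, because those still detectable may have too little viral RNA and protein to trigger extrusion. A fall from 40% to 10% could therefore occur with no role for secretion, and would repeat consistently. Blebbistatin has no comparable known target in the replication machinery and acts directly on the force that expels cells.

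Before pursuing a signal, I should compare infected-cell numbers, RNA staining per cell and virus yield across arms. I should then add brefeldin A late, at around 5 hours, alongside a replication inhibitor such as guanidine. Less extrusion with brefeldin A at matched viral load would support a role for secretion.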